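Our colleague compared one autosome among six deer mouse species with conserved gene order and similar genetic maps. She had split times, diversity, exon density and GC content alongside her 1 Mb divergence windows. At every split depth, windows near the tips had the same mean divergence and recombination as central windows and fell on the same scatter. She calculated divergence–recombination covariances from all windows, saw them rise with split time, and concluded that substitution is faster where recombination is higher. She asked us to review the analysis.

Compare the tips with the center first, especially for the oldest splits. When chromosome ends both recombine heavily and diverge increasingly fast, they can produce a positive overall covariance that hides a negative, declining one in the interior. That calls for a separate analysis of the middle half with several cutoffs. Here the tips match the center at every depth, so there is no terminal excess to mask anything. She was right to use all windows, and the remaining review is routine.

Next, confirm the reading of her trend. With divergence d, recombination r, substitution rate k and split time T,

Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Her slope against T therefore estimates 2·Cov(k, r). Covariance was the proper choice, since a correlation divides by a spread that itself increases over time.

Then consider the ancestors. Larger ancestral populations could inflate the first term for older pairs. She should calculate the covariance of diversity with recombination in each living species. If her rise greatly exceeds those values, this explanation is improbable.

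After that, substitute exon density for recombination. Constraint should make this covariance more negative with age. She should also see whether the recombination trend survives accounting for exons and GC content.

Finally, attach intervals by drawing genomic blocks with replacement and recalculating all pairs from the same draw. Pairs that cross one ancestral node share most of their history and cannot count as independent replicates.

If these checks hold, her whole-chromosome conclusion stands as written. GC-biased gene conversion, more efficient positive selection and mutation rate variation are all possible causes, and this analysis does not choose among them. Reports on these relationships vary between labs, so she should inspect each additional chromosome before extending the claim.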